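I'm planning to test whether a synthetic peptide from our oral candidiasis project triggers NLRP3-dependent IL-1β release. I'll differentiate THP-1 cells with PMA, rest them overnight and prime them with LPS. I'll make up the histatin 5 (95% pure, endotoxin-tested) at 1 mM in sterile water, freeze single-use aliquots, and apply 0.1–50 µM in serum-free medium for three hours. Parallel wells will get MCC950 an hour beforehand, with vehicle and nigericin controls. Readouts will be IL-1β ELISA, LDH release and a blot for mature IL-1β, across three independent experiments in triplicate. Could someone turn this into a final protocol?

This assay is best established with strong, small-molecule triggers such as nigericin, so the question is whether a cationic peptide upsets it. Histatin 5 could bind LPS and weaken priming, but your cells are primed before they meet it. Contaminating endotoxin is an unlikely explanation for a signal from tested material on already primed cells. The peptide is very water-soluble and has no cysteine or methionine, so frozen aliquots should keep well, and serum-free medium limits binding and degradation.

The more serious risk is that high doses damage membranes and spill pro-IL-1β, which an ELISA may partly detect. Your design already separates this from inflammasome activation, because simple leakage should persist under MCC950 and give mainly precursor on the blot. Physiological salt weakens histatin 5's killing of Candida and might also limit its effects here, but macrophages need that salt, so this only confines a negative result to the conditions tested. I see no reason to add anything.

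Run it as planned. Differentiate with your usual PMA treatment, for example 100 nM for 48 hours, wash and rest overnight. Prime with 100 ng/mL LPS for three hours, then wash into serum-free medium. Give the inhibitor wells 1 µM MCC950 for one hour and keep it present during stimulation. Apply 0.1, 1, 5, 10, 25 and 50 µM peptide for three hours, with water at 5% throughout to match the top dose and inhibitor solvent matched likewise. Add 10 µM nigericin to its control wells, with and without MCC950, for the final hour. Clear the supernatants, measure LDH fresh against fully lysed cells, and freeze the rest for ELISA and concentration for blotting. Average the triplicates and analyse the three experiments as n = 3. Dose-dependent release with a 17 kDa band, both suppressed by MCC950, would support NLRP3 dependence, while a negative is interpretable provided nigericin worked.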